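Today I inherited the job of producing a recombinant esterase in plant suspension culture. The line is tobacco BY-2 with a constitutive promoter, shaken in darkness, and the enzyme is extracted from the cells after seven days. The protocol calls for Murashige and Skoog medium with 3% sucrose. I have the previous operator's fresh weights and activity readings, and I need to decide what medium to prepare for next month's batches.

Would sugar hurt the yield? That concern applies to illuminated Physcomitrella expressing from the actin5 promoter, where the moss feeds itself by photosynthesis and 1% sugar can erase most of the product over two to three weeks. My cells are dark-grown BY-2, which do not photosynthesise. Sucrose is their carbon and energy source, and they would starve without it. I will prepare the usual medium with 3% sucrose, harvest on day 7 and check activity per gram times fresh weight against the existing records.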